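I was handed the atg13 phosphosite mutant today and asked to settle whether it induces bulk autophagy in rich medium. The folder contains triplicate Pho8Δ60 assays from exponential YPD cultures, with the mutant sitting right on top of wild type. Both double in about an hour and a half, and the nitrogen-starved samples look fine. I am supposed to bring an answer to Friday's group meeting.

My instinct is to say no, but would I have seen a modest yes? The activated enzyme has to pile up, and these cells halve their share every generation. That leaves a couple of hours of autophagy sitting on top of background. Equal growth doesn't restore the lost difference, and the starved samples only prove that I can detect autophagy once division stops. For now, the result is inconclusive.

I need cells that are fed but not dividing. Rapamycin would trigger autophagy itself, so I'll use hydroxyurea. Tomorrow I'll set three overnight log cultures of each strain to OD600 0.3, sample them, and mix nine volumes with one of fresh 2 M stock for 200 mM. Untreated and starved portions will run alongside. I'll track OD and pellet 15–20 OD units at four and eight hours.

If only the mutant gains activity per milligram of protein, with Sch9 Thr737 still phosphorylated, I have induction despite active TORC1. If wild type gains too, drug stress is interfering. If neither does, my no carries more weight, although the precedent is just one Atg13 allele.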